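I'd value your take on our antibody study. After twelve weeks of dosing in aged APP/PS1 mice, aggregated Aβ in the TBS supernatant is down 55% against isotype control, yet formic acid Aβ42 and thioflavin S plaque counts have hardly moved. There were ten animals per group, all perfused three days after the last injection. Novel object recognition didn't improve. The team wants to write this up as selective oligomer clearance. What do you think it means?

My first suspicion is that the dosed antibody is masking Aβ in your assay. Three days after injection it will still be present, even after perfusion, and it can bind aggregates during homogenisation. That could produce a 55% drop with nothing cleared, and the isotype group doesn't control for it.

- Start by spiking the therapeutic antibody into control homogenates, spanning the concentrations measured in treated brains, and process them as usual. A similar drop would show that interference could explain the result.
- Measure Aβ in the TBS fraction after denaturation, using formic acid or an SDS western. Unchanged levels would favour masking, although abundant monomer can hide a real loss of aggregates.
- Repeat the aggregate assay with non-competing antibodies, validated with the same spike test.

Antibody binding could also shift aggregates into the pellet, where they'd be lost against the plaque pool. Real clearance remains possible, since established plaques often resist treatment, but it needn't involve oligomers. A supernatant spun at around 16,000 g retains large aggregates, probably including fragments of diffuse plaques, which thioflavin S largely misses. To check, immunostain for diffuse deposits with a non-competing pan-Aβ antibody and see whether the group difference persists after 100,000 g. The behavioural result settles little, because object recognition is noisy with ten per group.

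If the reduction survives these checks, you have a good case for lowered soluble aggregates, ideally confirmed after several weeks of washout. For now, I'd report reduced detectable TBS-soluble aggregates, stating the spin, with no detectable change in thioflavin S plaques or recognition memory, and leave out "selective oligomer clearance".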